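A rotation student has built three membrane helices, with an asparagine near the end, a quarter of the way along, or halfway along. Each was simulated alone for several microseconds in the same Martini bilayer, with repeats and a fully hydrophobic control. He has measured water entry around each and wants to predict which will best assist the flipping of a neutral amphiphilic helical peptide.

Water follows an asparagine only so far down. At the midplane, the residue depletes tails while staying dry, which still eases flipping. Water entry thus misranks different depths, and the tails need counting too.

Average the tail beads within 2.0 nm laterally of the helix and 0.5 nm vertically of the midplane. Control minus design gives the depletion. Rank by it, largest first, letting water settle close calls and favoring depth if noise dominates. Labs report mixed outcomes, so test the winner against the wettest helix with free-energy calculations.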